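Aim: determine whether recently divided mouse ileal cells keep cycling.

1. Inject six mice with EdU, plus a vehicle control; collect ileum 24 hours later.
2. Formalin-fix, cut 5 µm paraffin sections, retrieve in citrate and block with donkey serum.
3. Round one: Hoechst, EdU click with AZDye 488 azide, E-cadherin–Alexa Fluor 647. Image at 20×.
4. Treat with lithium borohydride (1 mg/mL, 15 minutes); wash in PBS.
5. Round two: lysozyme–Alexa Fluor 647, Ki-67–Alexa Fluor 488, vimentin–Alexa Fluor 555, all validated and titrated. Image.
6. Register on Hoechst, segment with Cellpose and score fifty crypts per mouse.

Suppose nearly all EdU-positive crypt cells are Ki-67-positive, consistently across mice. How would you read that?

High overlap is biologically plausible. Transit-amplifying cells divide roughly twice a day, and many labelled cells that stop cycling move onto the villus, outside your scoring region. Ki-67 can also linger after a final division, so even real overlap would indicate recent cycling among cells still in the crypt.

The more immediate question is whether the second-round green signal is Ki-67 at all. EdU and Ki-67 are both nuclear, and you detect them with essentially the same fluorophore. Lithium borohydride can reduce that fluorescence, but click labelling of DNA is often very bright, and a small surviving fraction could rival an antibody signal. Any residue would sit in exactly the nuclei you are testing, and would do so consistently across mice. The vehicle control has no EdU signal to carry over, antibody validation does not test bleaching, and no image is taken between bleaching and restaining.

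Reusing the 647 channel matters less, because junctional E-cadherin and granular lysozyme look different and neither defines your double-positive cells. Hoechst should survive the treatment well enough for registration. Segmentation errors in crowded crypts could add some false overlap, but are unlikely to make it nearly complete on their own.

I would not yet read this as continued cycling, because residual EdU fluorescence could produce the same result. I am confident the design cannot separate these explanations, though unsure how much carryover you actually have. Take adjacent sections from EdU-injected mice through both rounds, omitting only the Ki-67 antibody, and use the same second-round exposure and threshold. If their EdU-positive nuclei score negative, the overlap supports recent or continuing cycling within the crypt. If they score positive, repeat on fresh sections with Ki-67 in the 555 channel in place of vimentin.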